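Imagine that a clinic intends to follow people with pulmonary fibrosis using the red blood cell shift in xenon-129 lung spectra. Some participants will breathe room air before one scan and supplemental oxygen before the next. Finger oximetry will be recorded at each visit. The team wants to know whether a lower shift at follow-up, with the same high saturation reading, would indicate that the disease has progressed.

1. Do equal saturation readings make the visits comparable?

They don't guarantee it. In healthy ventilated pigs, the shift drops about 2 ppm from 40% to 100% oxygen while arterial blood remains saturated. The reason is unknown. Whether anything similar occurs beyond full saturation in people or diseased lungs isn't established, so the clinic should check before assuming a plateau.

2. Could the team simply correct by 2 ppm?

No. That figure belongs to pigs, whose shift falls with oxygenation, whereas the shift in human blood rises with saturation. Where clinically appropriate, the team should scan at lower, higher and again lower oxygen in one visit, before any contrast and at constant inflation. They should measure arterial oxygen pressure each time and confirm its return before the last scan. A reversible change in the red cell to membrane separation would support building their own calibration against pressure.

3. What should the follow-up protocol require?

It should match inspired oxygen across visits wherever that is safe, compare the same lung regions, and report the separation with the gas-referenced shifts. Where oxygen differs, the team should not declare progression from the shift alone.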